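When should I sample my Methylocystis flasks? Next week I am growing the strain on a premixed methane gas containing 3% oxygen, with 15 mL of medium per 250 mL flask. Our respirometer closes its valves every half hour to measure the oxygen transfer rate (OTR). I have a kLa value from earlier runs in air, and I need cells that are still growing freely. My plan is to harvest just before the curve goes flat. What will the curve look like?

Expect an exponential rise, then a shoulder lasting hours that creeps up to the plateau. Harvesting just before it flattens suits the sharp corner seen in air, but here you would be hours late.

Supply follows OTR = kLa × (C* − C), with C the dissolved oxygen and C* its saturation value, which tracks the headspace. At 3%, the same uptake removes seven times the share of headspace oxygen that it would in air. Oxygen dips during closures and drifts down as respiration increases, weakening the driving force. This probably contributes to the rounding, though the evidence is thin and the cells' oxygen affinity may matter too. Look for both dips and drift in your raw trace.

For your sketch, calculate kLa × C* at 3% and approach that ceiling slowly, finishing a little below it. During the run, plot ln(OTR) against time and harvest while it is still straight. A pilot with 8, 15 and 25 mL will locate that window, and larger fills should bend earlier and plateau lower. Include extra nitrate in one flask, since a bend that moves points to nitrate shortage.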